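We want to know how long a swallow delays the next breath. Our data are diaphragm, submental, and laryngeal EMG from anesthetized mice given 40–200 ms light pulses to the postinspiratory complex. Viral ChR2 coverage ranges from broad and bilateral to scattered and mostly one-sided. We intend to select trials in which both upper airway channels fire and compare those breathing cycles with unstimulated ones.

Selecting every paired burst admits nonswallows. A triggered swallow times itself, whereas sparse, uneven recruitment may drive both muscles only during illumination, larynx first. If fraction f are these lookalikes, then

measured delay = (1 − f) × swallow delay + f × lookalike delay.

Therefore, calculate laryngeal minus submental peak time, and regress burst length on pulse length per mouse and pattern. Estimate delay from events with positive lags and flat slopes that outlast short pulses. Report reversed, pulse-tracking events separately. This pattern remains provisional, so check timing against water-evoked swallows.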